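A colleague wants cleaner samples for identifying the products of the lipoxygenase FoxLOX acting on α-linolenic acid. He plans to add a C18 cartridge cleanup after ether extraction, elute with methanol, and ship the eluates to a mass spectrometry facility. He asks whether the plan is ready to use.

Methanol elution is routine, but FoxLOX extracts from this substrate contain a 1:1 pair of 9-methoxy-16-hydroxy trienes after methanol handling, probably as artifacts. That is known without cartridge cleanup, so he should check his version before shipping.

He should analyze part of a fresh extract immediately by entirely methanol-free LC/MS. He should elute other parts with methanol and with dry acetonitrile, hold them equally cold, and seek m/z 323 (negative mode, free acids) after minutes and several days. If the pair arises only with methanol, he should replace that eluent and arrange prompt analysis.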